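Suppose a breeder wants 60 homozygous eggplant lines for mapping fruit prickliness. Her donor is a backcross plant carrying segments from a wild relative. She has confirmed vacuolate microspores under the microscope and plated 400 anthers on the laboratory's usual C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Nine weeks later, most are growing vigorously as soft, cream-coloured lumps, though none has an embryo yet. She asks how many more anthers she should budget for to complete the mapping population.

You may be tempted to say several thousand. But the budget is target embryos divided by normal embryos per anther, and her denominator is zero. Those lumps are callus. The induction medium can decide whether correctly staged anthers make callus or embryos, so more of the same plates will probably buy her more callus.

Before budgeting, she should compare C with an auxin-free medium: half-strength MS with vitamins (2.2 g/L), 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. On this, a genotype that only calluses on C can give embryos directly within a month.

She picks the anther length richest in vacuolate microspores, chills buds from young plants at 4 °C for 24 hours, and surface-sterilises them. She plates three replicates of 15 anthers per medium, concave side down. They spend eight days at 35 °C in darkness, then go to 25 °C with 16 hours of diffuse light daily. After induction, she subcultures every 15 days on R medium: 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Cotyledonary embryos go onto the half-strength medium without zeatin riboside.

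She starts looking in the first week, sections some globular structures to confirm them, and counts embryos separately from callus. Growth at the cut filament is somatic and is excluded, as are albino and abnormal embryos.

Now she can budget. Expect only about two normal embryos in five to become acclimatised plants, so 60 plants need about 150 embryos. If her pilot gave 0.5 per anther, that would mean 300 anthers, plus a margin for losses during chromosome doubling. Flow cytometry will identify the haploids. Diploids must retain under about 5% heterozygosity at markers heterozygous in the donor before entering the map.

This recipe rests on one eggplant family in one laboratory and season, which is why her own pilot sets the budget.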